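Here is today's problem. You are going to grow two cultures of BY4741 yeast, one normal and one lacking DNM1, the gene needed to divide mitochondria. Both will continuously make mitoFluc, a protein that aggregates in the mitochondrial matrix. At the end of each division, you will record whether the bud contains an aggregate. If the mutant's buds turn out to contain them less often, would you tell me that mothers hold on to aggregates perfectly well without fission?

First ask to see the mitochondria. In this strain, losing DNM1 leaves mitoFluc aggregates mainly in nets, and fewer buds inherit them. Also delete the fusion gene FZO1, and the mitochondria stay tubular while inheritance exceeds wild type. Neither mutant undergoes fission or fusion, yet they give opposite answers. Whether nets hide a defect or the extra deletion creates one remains unsettled.

So image a mitochondrial marker, and when you see nets, add dnm1Δ fzo1Δ. Report both mutants, and describe the double mutant's defect as the effect of losing fission and fusion together.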